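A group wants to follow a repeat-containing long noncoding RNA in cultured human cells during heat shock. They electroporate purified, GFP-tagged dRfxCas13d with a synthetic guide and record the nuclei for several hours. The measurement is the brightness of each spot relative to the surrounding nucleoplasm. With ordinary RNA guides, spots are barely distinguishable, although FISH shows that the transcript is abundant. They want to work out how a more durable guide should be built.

A spot appears only when a guide does two jobs at once: its direct repeat holds the fluorescent protein, and its spacer pairs with the transcript. The design follows from this.

1. Spot brightness rises with the number of working complexes on the target, while unbound protein supplies background.
2. That number depends on both guide survival and successful loading.
3. Protecting the free spacer terminus can extend survival while leaving the recognized structure untouched.
4. Altering the repeat risks loading, and longer survival cannot compensate for a guide that fails to load. Protecting both ends, as for Cas9, is therefore not automatically safer.
5. RfxCas13d guides read 5′-repeat-spacer-3′. Place 2′-O-methyl phosphorothioate on the last three nucleotides at the 3′ end, and keep the repeat natural. PspCas13b has the reverse layout and takes its chemistry at 5′.

The loading argument is plausible rather than proven, and the direct warning concerns Cy3 on the PspCas13b repeat in fish embryos. In these cells, compare the new guide with plain and non-targeting versions and check spots against FISH before dismissing dRfxCas13d.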